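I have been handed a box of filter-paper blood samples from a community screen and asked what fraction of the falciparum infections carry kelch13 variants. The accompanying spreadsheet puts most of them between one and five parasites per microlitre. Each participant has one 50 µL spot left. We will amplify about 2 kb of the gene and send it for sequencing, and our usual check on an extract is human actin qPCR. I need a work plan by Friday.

What stands out is the density, because each spot holds only about 50 to 250 parasites amid abundant human DNA. If I lose the weak infections, my variant frequency will describe only the stronger ones. Actin cannot warn me of that. An overnight soak in guanidine thiocyanate at 65 °C can raise the human yield while leaving no detectable parasite DNA, so the incubation time is my most important decision.

1. I will make the lysis buffer in the hood from 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, adjusted to pH 6.0–6.5. The hydrochloride salt will not do, and the alcohol is essential.
2. I will rehearse on control spots at 2,000 parasites/mL and record their 18S Ct before touching the irreplaceable ones.
3. I will shake at 65 °C for two hours and then stop. One hour serves short qPCR targets, but this long amplicon benefits from the second.
4. Silica binding, washing and elution will follow without a pause. Any cards I cannot finish that day will stay dry.
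5. A weak parasite-positive spot and a blank will accompany each set. If that positive fails, I will halt and treat the set's negatives as unresolved, even with excellent actin.
6. Should I want to alter anything, I will run it beside the short lysis on at least three weak spots, with duplicate reactions. Assuming efficient PCR, 2^(reference Ct − new Ct) for 18S estimates relative recovery. The change must also work for kelch13 itself.

I still expect some dropouts at the lowest densities, and I will report them as untyped. This guidance rests on cultured parasites in a single laboratory, with no known mechanism, so I will check a small first batch of field cards before committing the rest.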